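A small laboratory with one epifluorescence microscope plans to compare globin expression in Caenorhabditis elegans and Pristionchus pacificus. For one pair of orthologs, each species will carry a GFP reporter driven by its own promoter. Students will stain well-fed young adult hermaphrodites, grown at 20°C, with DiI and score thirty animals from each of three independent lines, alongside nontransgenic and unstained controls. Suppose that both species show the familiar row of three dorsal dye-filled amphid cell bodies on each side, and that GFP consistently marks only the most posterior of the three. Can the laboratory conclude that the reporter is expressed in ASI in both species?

The identification has two steps: showing that GFP lies in a particular dye-filled cell, and showing that this cell is ASI. The design handles the first well. Nontransgenic animals reveal autofluorescence and DiI bleeding into the green channel, unstained animals show that the GFP signal is independent of the dye, and agreement among three lines makes an array-specific artifact unlikely. Epifluorescence is adequate to separate these cell bodies.

In C. elegans, the second step is also secure. The dorsal dye-filling neurons are ASK, ADL and ASI, from anterior to posterior, so the last of the row is ASI.

Applying that rule to P. pacificus assumes that the same three neurons take up dye. However, filling depends on the properties of each neuron's ciliated ending and its access to the amphid channel, which can change during evolution. If ASI stopped filling and a neighbor started, the row could look familiar while containing a different cell. There is specific reason to suspect this: from recollection, which needs checking against the anatomical reconstruction, the P. pacificus ASI counterpart fills poorly or not at all, whereas the ADF counterpart does take up DiI.

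Scoring more animals cannot resolve the ambiguity, because a substituted neuron would be just as consistent. Nor can the orthologous promoter establish identity, since conservation of its expression is the very thing being tested. The laboratory could therefore report conserved expression when the gene has actually changed cells.

The data support ASI in C. elegans, but the same label carries a real risk of being wrong in P. pacificus. There, the cell should be reported as the most posterior dorsal DiI-filled amphid neuron, and named only after colocalization with a marker whose identity has been established anatomically in that species.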